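A lipid biochemist would naturally assume that breakdown products are found in the cells that made them. Yet I read that cells fed fluorescent sulfatide export most of the labelled products. Pour away the medium, and turnover looks too low.

Sperm analysts likewise treat clumps as disposable. But in media that ready sperm for fertilisation, it is mainly live cells that clump, so counting only single cells exaggerates death. Both routines throw out a distinctive share of the evidence.

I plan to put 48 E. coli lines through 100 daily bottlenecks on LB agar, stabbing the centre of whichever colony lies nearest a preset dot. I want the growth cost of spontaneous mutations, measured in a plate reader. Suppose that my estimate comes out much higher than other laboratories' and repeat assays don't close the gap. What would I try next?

My stab also keeps just one compartment, which can't speak for the others if they differ. The rim is my poured-off medium, or my excluded clumps. Centre picking is known to give slower, more stress-resistant lines than edge picking, probably by favouring cells that endure starvation, so it would inflate my estimate.

Unlike the biochemist, I couldn't fix this by adding a fraction to the final assay, because I would have been selecting by position at every transfer. I'd need new lines, so I should change now. I'll lift each randomly chosen colony whole at 24 hours, vortex it thoroughly in 1 mL of sterile buffered saline, and streak from that straight away.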